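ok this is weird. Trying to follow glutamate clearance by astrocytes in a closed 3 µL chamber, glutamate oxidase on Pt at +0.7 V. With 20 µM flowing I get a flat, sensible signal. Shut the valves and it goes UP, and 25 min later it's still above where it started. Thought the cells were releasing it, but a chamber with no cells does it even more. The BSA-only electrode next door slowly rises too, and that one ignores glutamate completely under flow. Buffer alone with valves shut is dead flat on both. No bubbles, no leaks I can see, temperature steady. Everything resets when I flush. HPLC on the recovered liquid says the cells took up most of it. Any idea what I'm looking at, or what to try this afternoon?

You're almost certainly seeing hydrogen peroxide from your own sensor building up. The platinum captures only part of what the oxidase makes, and flow normally sweeps the rest away. With the valves shut, it lingers, raises the signal and diffuses to the BSA electrode. Buffer alone makes no peroxide, and astrocytes remove both peroxide and glutamate, so their chamber rises less.

This afternoon, repeat the cell-free run with 20 µM glutamate plus catalase, starting around 200 to 500 U/mL. The BSA electrode's rise should disappear, and the glutamate signal should settle, then stay level or fall slowly. Some sensitivity loss is expected, because catalase competes for peroxide at the sensor surface. If the BSA electrode still climbs, try more catalase and check that it fizzes in peroxide. A few µM peroxide under flow will confirm that both electrodes respond to it.

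If that works, keep catalase in all solutions, which also protects the cells. Recalibrate with it present and the valves shut, using 0, 5, 10 and 20 µM and recording a full trace for each, because the flow calibration won't carry over. Simply subtracting the BSA trace won't rescue the old runs, since the two electrodes see different peroxide concentrations.

The other catch is that the sensor consumes glutamate, and you only have 60 pmol. Each nanoamp sustained for 25 minutes represents about 8 pmol, plus whatever escaped as peroxide. So run HPLC on a cell-free chamber too before crediting the whole loss to the astrocytes, and confirm transport with about 100 µM TBOA. If the sensor takes a substantial share, use a smaller enzyme spot or add a diffusion-limiting coat. Switching off the potential won't stop the enzyme.

Should the traces remain hard to interpret, use enzyme-free chambers, stop them at 2, 5, 10 and 25 minutes, and get the clearance curve by HPLC.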